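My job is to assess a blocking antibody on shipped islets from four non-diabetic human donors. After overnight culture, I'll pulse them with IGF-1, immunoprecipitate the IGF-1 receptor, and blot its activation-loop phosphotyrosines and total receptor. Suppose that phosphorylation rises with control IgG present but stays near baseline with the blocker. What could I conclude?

Uneven islet size would worry most people, but dividing by total receptor takes care of loading.

I pause instead at reading a weak response in much-handled tissue, since cells that have been stressed can go quiet for reasons unrelated to the treatment. Human islets like these can show little Akt Thr308 or Ser473 response to IGF-1, partly through mTOR/S6K1 feedback, possibly set off by isolation or transit. Reports conflict, so anyone measuring Akt should check whether 90 minutes of IGF-1 with the mTOR-lowering MSDC-0160 restores it.

But that feedback acts on IRS proteins, and can only hide events that depend on them. My readout is the receptor phosphorylating itself, which comes earlier and needs no IRS. The control islets will also have made the same trip.

I could conclude that the antibody inhibits receptor activation. I'll use the plain pulse and report phospho-receptor over total, paired by donor.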